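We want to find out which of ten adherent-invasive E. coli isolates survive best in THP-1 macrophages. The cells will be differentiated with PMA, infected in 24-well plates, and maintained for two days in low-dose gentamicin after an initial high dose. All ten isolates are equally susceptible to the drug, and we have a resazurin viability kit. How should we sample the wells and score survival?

Most people would ask about gentamicin resistance, but your matched susceptibilities settle that.

I would look instead at how your setup continuously destroys the evidence of an event. Anything erased promptly can happen often and still go unrecorded. At repaired DNA breaks in yeast, a chemical mark on newly deposited proteins barely registers unless the enzymes that probably remove it are inhibited.

For you, that event is live exit from macrophages. Gentamicin kills the emerging bacteria, so lysates alone would make frequent leavers look well cleared, however normal the resazurin signal.

Take baseline lysates (L0) after the high dose. Before each of several harvests, wash twice, plate the last wash, and withdraw antibiotic for two hours. Plate the full supernatant (S) and the lysate (L). Check every isolate for division in your medium by microscopy or timed counts of macrophage-free supernatant, rather than optical density, and shorten the withdrawal if it multiplies that soon. Rank by L/L0 with S/(S+L) beside it, and treat low retention as consistent with clearance only when release is also low.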